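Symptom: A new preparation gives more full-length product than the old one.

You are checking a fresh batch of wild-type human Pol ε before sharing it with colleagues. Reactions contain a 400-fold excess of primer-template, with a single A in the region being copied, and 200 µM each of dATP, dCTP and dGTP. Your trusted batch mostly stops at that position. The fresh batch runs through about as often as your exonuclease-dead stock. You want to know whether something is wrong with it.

Check which base is being copied. Strong read-through by healthy Pol ε is expected at template C without dGTP, where it mostly inserts A and resembles exonuclease-dead enzyme. Your template has an A, and your nucleotide and DNA levels are suitable for showing proofreading. The ordinary interpretation therefore stands, and the new batch is suspect. Work through these checks.

1. Match all three stocks by polymerase activity with all four dNTPs present.
2. Repeat the reaction without dTTP, keeping the same template and DNA excess. Stay at 200 µM, because roughly physiological levels of 5–35 µM can erase the difference between the controls.
3. Incubate at 37 °C and remove samples at one, two, three and four minutes.
4. Score each as 100 × full-length / (full-length + stalled). Do not count unextended primer.
5. Average the scores only if products build up, ample primer remains and the percentage holds level. An upward drift suggests rebinding to stalled products and calls for less enzyme or a shorter incubation.
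6. If the new batch still scores high, give it a mismatched primer without dNTPs. Poor excision beside the trusted batch points to deficient exonuclease activity or a mislabelled stock.
7. Repeat with independent lots of nucleotides and template to check for reagent problems.
8. If the cause remains unclear, identify the inserted base. Extend a biotinylated primer, capture it on streptavidin, digest leftover single strands with exonuclease VII and heat off the template. Sequence the product alongside a four-dNTP control. A correctly paired T at the site suggests stray dTTP or template carryover.

Evidence for these base preferences covers few sequence contexts, and experience varies between labs, so make sure that the trusted and exonuclease-dead stocks separate in every run. Hold the new batch back until you have explained its behaviour.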